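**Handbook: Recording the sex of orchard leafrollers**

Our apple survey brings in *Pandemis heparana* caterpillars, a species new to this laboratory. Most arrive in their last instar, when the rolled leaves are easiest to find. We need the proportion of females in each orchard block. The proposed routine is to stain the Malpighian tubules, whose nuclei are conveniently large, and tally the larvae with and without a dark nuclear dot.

Sex these older caterpillars by their gonads until the stain has been validated for their stage. The dot consists of W chromosome copies, and it does not always grow with the nucleus. In female *Lobesia botrana* it is clear in third instars, tiny or absent in large fifth-instar nuclei, and fragmented in adults. Some relatives keep it throughout, so our species needs its own check.

1. Record each instar, and collect around the third where possible. Nuclei of lower ploidy are the safer starting point.
2. Look for testes or ovaries while removing the tubules from late larvae. This step matters most, because perfect staining cannot reveal a dot that is missing. Alternatively, rear the larvae and sex the pupae.
3. Fix the tubules briefly in Carnoy fixative and stain with 1.5% lactic acetic orcein. Include independently sexed controls of the same instar, since young controls cannot vouch for old larvae.
4. Examine many nuclei per animal. Count a consistent dot as female even when it is small, because its size can vary with stage.
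5. Accept absence as male only if control females reliably show the dot. Otherwise, enter negatives without a gonad record as undetermined.
6. Report the female fraction as lying between F/N and (F+U)/N, for F females and U undetermined among N larvae. Keep the undetermined in N, because they include males.
7. Score known females of that instar blind to find s, the fraction detected. If known males never score positive, F/(N × s) estimates the female fraction, with F now counting only stain positives. This cannot sex individual negatives.

The evidence for stage effects is qualitative and rests on one colony or population per species, so there is no standard correction to borrow.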